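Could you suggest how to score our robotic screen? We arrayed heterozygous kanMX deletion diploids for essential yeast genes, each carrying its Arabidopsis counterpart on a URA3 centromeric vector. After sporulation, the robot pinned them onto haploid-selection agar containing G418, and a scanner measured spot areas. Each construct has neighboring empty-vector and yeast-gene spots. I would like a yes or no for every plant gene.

Accept spots clearly above empty vector once you have confirmed plasmid dependence, but do not let an area cutoff assign the noes. Pinning relies on the same bulk selection as Magic Marker plating, where background growth can hide weak rescue. Perhaps a third of working genes can be overlooked, and even native genes can look inactive.

Take every low or borderline construct to the tetrad microscope with both controls. Dissect twenty tetrads on nonselective agar, adding more until about fifteen wild-type spores carry the plasmid. Give them a week, then replicate onto G418, uracil dropout, and 5-FOA.

A spore that grows on the first two but not the last is rescued, even if it is minute or its tetrad has just three survivors. Repeated rescues earn a yes, qualified as partial if consistently smaller than native rescues. Finding none earns a no, provided the native gene rescues. If it fails, or empty-vector deletion spores live, withhold judgment.

Evidence for that one-third figure is thin, and experience differs among labs. Record scanner and tetrad calls separately to measure your own array's losses.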